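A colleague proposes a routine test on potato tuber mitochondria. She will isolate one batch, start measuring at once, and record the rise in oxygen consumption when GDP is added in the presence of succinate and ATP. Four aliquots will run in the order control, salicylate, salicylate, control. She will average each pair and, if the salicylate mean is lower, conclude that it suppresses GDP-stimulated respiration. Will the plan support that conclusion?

A quick reading of those means could blame salicylate for a drop that would have happened anyway. In freshly isolated baker's yeast mitochondria, GDP about doubles respiration on the first run and adds only about a quarter on later runs. Potato may or may not share this behavior, but the plan has no protection if it does. Its symmetrical order cancels linear drift, while a single high opening value would go entirely into the control mean.

She should first run three identical GDP traces on a fresh potato batch, starting in a clean chamber free of inhibitors. If the three agree, her order and averaging can stand.

If the first stands out, each batch needs an untreated opening trace that is reported apart from the rest. She should then repeat vehicle runs some 20 minutes apart until two in succession agree, interleave salicylate with vehicle, and finish on vehicle to confirm stability. Every run should carry its time since isolation.

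I recommend doing the three-trace check now, then repeating the appropriate design on independent batches.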